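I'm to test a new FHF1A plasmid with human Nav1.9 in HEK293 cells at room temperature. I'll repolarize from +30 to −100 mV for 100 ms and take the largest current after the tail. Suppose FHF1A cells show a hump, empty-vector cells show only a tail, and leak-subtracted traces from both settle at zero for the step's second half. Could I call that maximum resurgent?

I would be giving one name to the biggest current in a long sweep, which overstates things whenever a second process contributes. Nav1.9 has a candidate: an FHF-independent current, probably window current, that builds over tens of milliseconds and can be mistaken for the true resurgence peaking near 2 ms.

But that slow current doesn't decay within the step. If it were flowing at this voltage, it would still be there at the end, and these traces would finish at zero. With the tail excluded, only the FHF-dependent hump remains to set the maximum. I can call it resurgent and report it as usual, as a percentage of peak transient current.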